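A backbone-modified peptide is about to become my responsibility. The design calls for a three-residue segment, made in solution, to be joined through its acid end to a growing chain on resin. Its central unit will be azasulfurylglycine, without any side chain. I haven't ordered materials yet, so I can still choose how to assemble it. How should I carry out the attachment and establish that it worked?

Losing the free amine doesn't mean gaining the whole segment. With its sulfonyl-bound hydrazide nitrogen unsubstituted, such an acid can contribute mostly its N-terminal residue, and a Kaiser test would look just as good. The cause is uncertain, and the effect is known only for an Fmoc fragment with alanine and D-phenylalanine on lysine-loaded Rink resin. For mine it's a possibility, but I'd rather spend a step than the building block.

So that nitrogen gets Fmoc before activation, and the N-terminus gets Alloc. I'll stir the Alloc tert-butyl ester in aqueous dioxane with 1.3 equivalents of Fmoc-OSu and 1.5 of sodium carbonate, one hour at 0 °C and eighteen at room temperature. I should make half again as much as I need, since I expect two columns and a loss near one-third.

Ninety minutes in 1:1 TFA/dichloromethane will release the acid. Eighteen hours in DMF with acid, diisopropylcarbodiimide and HOBt, at 1.25 equivalents apiece, installs it intact, and then I'll cap. I'm ordering the Alloc starting material, and I'll sign off the coupling on LC-MS of a cleaved sample.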